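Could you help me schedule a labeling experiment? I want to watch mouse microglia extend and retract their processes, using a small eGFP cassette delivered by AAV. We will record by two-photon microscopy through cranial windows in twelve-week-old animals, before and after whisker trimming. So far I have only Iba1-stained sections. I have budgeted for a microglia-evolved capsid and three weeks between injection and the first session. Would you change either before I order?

Keep both. A specialized capsid and a long wait can be needless when the target is neonatal mouse microglia, shaken off and grown in serum. There, ordinary single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, gives weak, uniform labeling within two days without detectably raising inflammatory markers. Even that needs a local pilot, as laboratories have had mixed success.

Your cells are inside an adult brain, where standard capsids reach microglia poorly and a broadly active promoter would mainly label other cells. Proceed as you intended.

1. Choose a capsid validated for microglia in vivo, with a cassette designed to restrict expression to them.
2. Inject a small pilot group and allow your three weeks for expression and recovery.
3. Stain for Iba1, then count both the fraction of microglia labeled and the fraction of labeled cells that are microglia.
4. Compare morphology with uninjected tissue, because surgery and vector can each activate these cells.

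Once labeling is specific and baseline motility is stable, begin trimming.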